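How many things change when you add one inhibitor?

In airway cultures, S0859 blocks bicarbonate uptake and should simply reduce the current across the cells. Yet it first causes a brief rise, probably by opening chloride channels, so the early inhibition looks too small.

Bafilomycin stops lysosomal digestion, so proteins sent to lysosomes should collect there. With long treatment, some collect in the Golgi instead, probably because their exit stalls, and delivery is underestimated. In both cases, an extra action conceals the expected one.

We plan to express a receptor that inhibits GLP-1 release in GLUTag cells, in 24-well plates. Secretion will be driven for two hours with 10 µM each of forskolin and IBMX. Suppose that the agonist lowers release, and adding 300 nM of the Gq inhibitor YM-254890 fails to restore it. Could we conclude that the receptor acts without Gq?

The inference depends on a blocker producing a visible change, which a second, opposing action could cancel.

| Blocker | Expected change | Competing change |
|---|---|---|
| S0859 | Current falls | Current briefly rises |
| Bafilomycin | Lysosomes retain protein | Less probably arrives |
| YM-254890 | Secretion recovers | Stimulus evokes less release |

A real rescue could therefore be invisible, and Gq wrongly dismissed. The last row cannot be deduced from the others, and its mechanism is unknown.

YM suppresses forskolin/IBMX-evoked secretion in GLUTag cells even without the receptor, and even at 100 nM. Start instead with 300 nM of the phorbol ester PMA, whose response it spares. Measure basal, PMA-only and PMA-plus-agonist release, each with and without YM, in receptor-expressing and control cells. Confirm that YM leaves the PMA response intact and that the agonist's inhibition, which may be modest, is detectable. Then calculate percentage inhibition separately for vehicle and YM. Weaker inhibition under YM would support Gq involvement.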